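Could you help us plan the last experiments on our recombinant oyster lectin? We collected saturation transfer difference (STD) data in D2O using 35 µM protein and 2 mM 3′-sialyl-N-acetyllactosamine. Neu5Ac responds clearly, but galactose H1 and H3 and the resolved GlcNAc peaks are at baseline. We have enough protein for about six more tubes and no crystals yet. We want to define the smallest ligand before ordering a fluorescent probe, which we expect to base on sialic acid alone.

Hold the order until you have tested sialic acid by itself. Galactose can touch a protein through O4 and C6, where the nearby protons are hard to resolve, while H1 and even H3 at the linkage show nothing. Hydroxyl hydrogen bonds are not directly detected in your solvent either. A modest contact could be decisive: occupancy is [L]/([L] + Kd), so if trimming moved Kd from 5 to 50 mM, occupancy at 2 mM would drop from 29% to 4%.

First, tabulate STD = (Ioff − Ion)/Ioff from your existing spectra, marking overlapped protons as undetermined.

Next comes the essential experiment. Give one tube each to your parent glycan, 6′-sialyl-N-acetyllactosamine and 2-O-methyl-α-Neu5Ac. Keep 35 µM protein and 2 mM ligand throughout, with 2 s saturation at one temperature between 285 and 288 K.

You can add the parent to the isomer tube as an internal control, telling them apart by their Neu5Ac equatorial H3 shifts. Competition can mask the isomer, so repeat it separately if it gives nothing.

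Then judge the whole pattern. Binding by all three means that Neu5Ac suffices, though the affinities need not match. Binding by the parent alone suggests that your probe should retain galactose and the α2,3 linkage. Failure of only the isomer points to steric hindrance, whereas failure of only the glycoside points to further contacts available with either linkage.

Spend the remaining protein on competition or an affinity measurement. An independent assay also covers tight ligands that dissociate too slowly for STD. Later, a properly folded, site-blocked mutant that loses the signals would support site-specific binding.

Record negatives as undetectable binding at 2 mM. The evidence for hidden galactose requirements is too limited for me to predict your outcome.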